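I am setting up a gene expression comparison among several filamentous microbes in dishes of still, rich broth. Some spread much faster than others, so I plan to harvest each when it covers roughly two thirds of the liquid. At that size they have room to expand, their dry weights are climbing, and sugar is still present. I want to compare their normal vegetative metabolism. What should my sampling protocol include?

The most valuable addition is an assay of free amino acids in the spent broth. Open space, weight gain, and leftover sugar can all persist after these are gone. Species respond differently to that shortage, so even equal depletion can create or conceal expression differences.

First, standardize the broth batch and depth, keeping sterile broth as your reference. Follow each species through a pilot spanning roughly 10–80% coverage. Filter the broth samples, precipitate protein, and measure amino acids, then calculate spent concentration divided by reference concentration.

Next, pick a size for each species that leaves at least about half. For oomycetes in shallow rye broth, expect this near one fifth coverage, which is less than half the dish diameter. Other systems need their own calibration, following whichever nutrient disappears first.

Finally, freeze and test broth from every dish you harvest. Sequence only cultures within a window chosen beforehand, and report residual concentrations to show that the species match. A 40–70% window is an untested starting point, which you can check against earlier samples.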